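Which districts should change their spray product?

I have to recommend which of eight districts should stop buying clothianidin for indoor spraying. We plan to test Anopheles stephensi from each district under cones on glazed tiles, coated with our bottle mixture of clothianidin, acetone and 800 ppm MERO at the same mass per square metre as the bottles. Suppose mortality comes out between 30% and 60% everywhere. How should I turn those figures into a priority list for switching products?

Best answer: The usual approach is to rank districts by survival at the converted bottle dose, but that dose lets susceptible mosquitoes survive on tiles. Against Anopheles stephensi, clothianidin with 800 ppm MERO is over a hundredfold less potent on glazed tiles than in bottles. You could abandon a working insecticide in all eight districts.

Raise MERO to 2000 ppm, which narrows the gap to roughly tenfold. Then build a tile dose-response curve with a susceptible colony, spanning several orders of magnitude up to 500 mg/m². Expose three groups of 10 females per dose for 30 minutes and score deaths at 24 hours. Include uncoated, acetone-only and MERO-only tiles, since 2000 ppm exceeds the WHO sublethal levels.

Estimate the LC99.9, the dose that kills 99.9%. Twice that value is the first thing to try as a provisional discriminating dose.

Test all eight districts at that dose with 2000 ppm MERO, and base your purchasing priorities on those mortalities.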